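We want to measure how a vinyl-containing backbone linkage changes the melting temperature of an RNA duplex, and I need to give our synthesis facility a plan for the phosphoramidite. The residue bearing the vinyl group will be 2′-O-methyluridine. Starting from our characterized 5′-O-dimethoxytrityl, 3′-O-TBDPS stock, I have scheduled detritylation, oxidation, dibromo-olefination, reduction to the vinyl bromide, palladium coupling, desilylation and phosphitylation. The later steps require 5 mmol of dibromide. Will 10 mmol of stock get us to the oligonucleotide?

Probably not, and the schedule needs one more reaction. As written, it is likely to stall at oxidation and olefination, where this nucleoside tends to become an unusable polar product if its base is unprotected. Attack of uracil on the aldehyde is the suspected cause, although it has not been demonstrated. Longer or hotter reactions will not recover the material.

Begin by putting a benzoyl on N3 of your tritylated stock. Use 1.5 equivalents of benzoyl chloride with 1.8 of diisopropylethylamine in pyridine, for 3–4 hours at room temperature. Then detritylate, and oxidize only after seeing loss of the imide NH and a new carbonyl at about 168–170 ppm.

Keep the benzoyl on from there. It withstands your reduction, coupling, desilylation and phosphitylation, and the facility's final ammonia treatment removes it, so the duplex you melt will contain ordinary uracil. Add 104 g/mol when weighing the protected intermediates.

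At roughly 35% from stock to dibromide, 10 mmol provides only about 3.5 mmol. Secure around 15 mmol, plus a portion to rehearse the route, before booking the synthesizer.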